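A DNA strand that binds a small molecule can push a transistor's signal down at one temperature, leave it unchanged at another, and push it up at a third. Temperature probably alters how it refolds. If I screened only at the silent temperature, I would reject it.

I have also been reading about fat cells adapted to 31 °C. Their maximal respiration beats that of controls at that temperature, but the lead can vanish at 37 °C, and no one knows why. Both verdicts depend on where the tester sets the dial.

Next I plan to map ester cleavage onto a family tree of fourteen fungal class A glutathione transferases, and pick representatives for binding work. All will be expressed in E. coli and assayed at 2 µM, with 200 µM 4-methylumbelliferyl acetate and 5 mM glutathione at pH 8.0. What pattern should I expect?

My dial is glutathione, set at one value for fourteen different proteins. I should expect a patchy tree, on which isoforms that dislike that value masquerade as evolutionary losses. I cannot predict which.

The particular fact I need is that these enzymes can cleave the ester slowly without glutathione. It accelerates some and makes others undetectable, probably through competition at overlapping sites. I will therefore record two characters, activity without glutathione and activity with it, each read for an hour against its own enzyme-free blank. Either counts as cleavage. For my representatives, inhibition of the glutathione-free reaction will report binding.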